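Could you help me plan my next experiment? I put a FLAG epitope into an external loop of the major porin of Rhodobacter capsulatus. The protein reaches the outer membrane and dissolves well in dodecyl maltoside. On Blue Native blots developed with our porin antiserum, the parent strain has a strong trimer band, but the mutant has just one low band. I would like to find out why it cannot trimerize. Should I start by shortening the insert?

First find out whether the trimer is really gone. An antiserum can show a small form clearly while missing the assembled one, whose epitopes may be altered or buried.

Probe duplicate native blots of one extract with your serum and anti-FLAG, titrating each and including untagged and functional tagged controls. A specific trimer band on either means that some assembles. Anti-FLAG can fail too, so also measure bilayer conductance and solute uptake in cells. Conclude that assembly or stability is impaired only if both antibodies show smaller forms alone and function shifts accordingly.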